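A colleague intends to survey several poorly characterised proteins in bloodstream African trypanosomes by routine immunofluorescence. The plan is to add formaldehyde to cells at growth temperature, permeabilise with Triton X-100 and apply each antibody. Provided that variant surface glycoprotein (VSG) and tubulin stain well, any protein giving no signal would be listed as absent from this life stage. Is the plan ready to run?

Replace the fixation step with chilling, pelleting, resuspension and fixation at 0°C. As written, the survey could list proteins as absent when they are there. Some proteins underneath VSG cannot be detected after direct formaldehyde fixation at 37°C, and the planned permeabilisation will not recover them. GPI-PLC and ISG-70 behave this way with polyclonal antibodies in bloodstream Trypanosoma brucei. Other targets may differ, but warm fixation cannot be presumed safe for them.

The revised method should begin with a centrifuge at 4°C and with buffer and 6% paraformaldehyde already on ice. A suitable buffer is 10 mM glucose, 40 mM sucrose and 0.1 mM adenosine in PBS at pH 7.5. Warm cells go immediately into five volumes of it and are pelleted for 2 minutes at 11,000 g. They are then resuspended in ice-cold buffer, brought to 3% paraformaldehyde with an equal volume of the stock, and held at 0°C for 10 minutes. The tubes should stay buried in ice, as working experience suggests that signal fades at intermediate temperatures.

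Next come two washes and attachment to poly-lysine. The slides then spend an hour in 5% BSA with 0.1 M methylamine, a night in primary antibody and an hour in secondary, at room temperature throughout. Targets that might be internal need 0.1% Triton in the blocking and primary solutions.

The controls also need changing. VSG and permeabilised tubulin both stain after warm fixation, so they would approve the very slides that give false negatives. A known shielded protein should be the positive control, with null mutants establishing antibody specificity. Any claim of surface location needs confirmation by non-penetrating labelling.

The survey should go ahead with the cold procedure and these controls, and no protein should be called absent on the strength of a warm-fixed slide.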